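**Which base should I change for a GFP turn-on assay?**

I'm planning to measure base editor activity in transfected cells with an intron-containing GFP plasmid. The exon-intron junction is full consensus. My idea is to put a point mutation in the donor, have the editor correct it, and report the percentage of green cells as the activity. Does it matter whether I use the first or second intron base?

**Best answer**

Your percentage could count unedited cells as edited, whichever position you pick. With consensus flanks, any one substitution at either position leaves the mouse Vim intron version fluorescent on plasmids in HEK293T and N2a cells. How widely that applies to other introns is unsettled, but I would design around it.

Mutate both positions, choosing them so that your editor can restore one. The resulting single mutant is your on state, and you don't need to recover the canonical donor.

Is that guaranteed? No. Changing both bases does switch that reporter off, but this isn't established for every possible pair. The edited product may not match the parent's brightness, and a bystander edit in the adjacent exon can kill the signal.

So clone a few double mutants, their intended products and their likely bystander products. Transfect them separately with a marker and no editor, alongside marker-only cells. Build your assay on a pair that gives background before the edit and strong fluorescence after it.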